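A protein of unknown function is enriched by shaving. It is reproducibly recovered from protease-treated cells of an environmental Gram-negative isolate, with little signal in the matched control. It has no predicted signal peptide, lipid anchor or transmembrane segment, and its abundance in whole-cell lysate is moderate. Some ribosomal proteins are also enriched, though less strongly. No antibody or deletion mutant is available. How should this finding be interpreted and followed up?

Treat it as an unconfirmed candidate. The ribosomal enrichment makes leakage during digestion the likeliest explanation, although its stronger enrichment leaves room for nonclassical secretion or surface adsorption. A nearly empty control doesn't exclude secretion, since soluble flagellar export substrates such as FlgM, which also lack signal peptides, can be recovered only when trypsin is present.

First, compare its shaved-to-lysate ratio with those of cytoplasmic proteins of similar abundance. A clear outlier deserves pursuit. Also check for a misannotated start codon hiding a signal peptide, and for neighboring flagellar, secretion or phage genes.

Then repeat the shave at 2, 5 and 15 minutes, monitoring propidium iodide uptake and digesting the control supernatant identically. Release ahead of ribosomal proteins supports exposure or secretion, while parallel release suggests leakage. Include a salt-washed sample to test for adsorption, and concentrated spent medium to look for secretion.

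Confirm by surface biotinylation and mass spectrometry, which needs no antibody or mutant, using periplasmic proteins as controls because the reagent can cross porins.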